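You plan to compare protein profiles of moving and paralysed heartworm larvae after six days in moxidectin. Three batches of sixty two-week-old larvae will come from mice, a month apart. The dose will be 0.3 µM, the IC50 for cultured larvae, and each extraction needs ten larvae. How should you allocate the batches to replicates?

A good answer first notices that the sample numbers rest on a sensitivity measured under artificial conditions, which often overstate vulnerability. Targocil, for example, stops staphylococci growing in broth, but for unknown reasons can fail to block its target process in serum.

Here, a dose set in culture will paralyse almost no mouse-reared larvae, leaving every replicate without its paralysed sample.

Cultured larvae are motile but stunted, and the host-reared IC50 is roughly 50–65 µM. Spend the first batch finding the dose, using vehicle and 0.3, 3, 10, 30, 60 and 100 µM, checked beforehand for precipitation. Run the other two at the concentration that paralyses about half, and book a fourth batch if three replicates are needed.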